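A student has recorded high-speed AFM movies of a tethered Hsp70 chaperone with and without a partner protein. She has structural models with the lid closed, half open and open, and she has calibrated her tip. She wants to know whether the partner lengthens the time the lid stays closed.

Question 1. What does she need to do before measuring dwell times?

She should simulate each conformation line by line, randomly displacing and rotating the molecule from its starting pose for every line. These images train a network to return the state and a clean picture.

Question 2. Why not match static templates?

Movement between lines roughens outlines. Whole-image scores chase those edges, even with a calibrated tip and limited tilt, and false switches shorten apparent dwells.

Question 3. How does she get her answer?

Since experimental validation is scant, she first tests distorted images from withheld simulations. Then she classifies real frames and times closed intervals, fitting orientation only afterward.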